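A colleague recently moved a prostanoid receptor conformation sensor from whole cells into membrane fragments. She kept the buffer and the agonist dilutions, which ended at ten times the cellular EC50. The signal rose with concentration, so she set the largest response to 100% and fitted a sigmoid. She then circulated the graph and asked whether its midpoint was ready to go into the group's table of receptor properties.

The midpoint is not ready, because nothing shows that her largest response was maximal. Prostanoid receptors frequently bind ligands less tightly after cell disruption, even when the buffer is unchanged and the sensor involves no amplification. She should have allowed for a membrane EC50 roughly 10 to 30 times higher. In that case, her top dose would produce only a quarter to a half of the true maximum, and rescaling it to 100% would conceal much of the shift.

The repeat should proceed as follows.

First, if there is enough material, she should expose one sample to a concentration A equal to ten times the cellular EC50, and then saturate that same sample. With f as the first response divided by the second, A(1 − f)/f estimates the EC50 for a Hill slope of one.

Second, and most importantly, she should widen the series to eight half-log points between 0.3 and 1,000 times the cellular EC50, within solubility limits, recentring it if the pilot calls for that.

Third, she should include whole cells and demonstrate saturation in both preparations before rescaling either.

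Fourth, she should examine the unprocessed baselines and response sizes. A very small response could mean that the sensor is already active in fragments, which higher doses may not fix.

Fifth, to attribute any shift to affinity, she should compare exponential washout rates or antagonist Schild plots between preparations. Quicker washout or a larger antagonist dissociation constant would support that reading.

Finally, each table entry should state which preparation it describes.

She may find little change. Some prostanoid receptors, such as IP, shift less, the planning factors have a single laboratory as their source, and other labs report mixed outcomes. Anyone making this transfer should measure the shift in their own system before quoting one.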